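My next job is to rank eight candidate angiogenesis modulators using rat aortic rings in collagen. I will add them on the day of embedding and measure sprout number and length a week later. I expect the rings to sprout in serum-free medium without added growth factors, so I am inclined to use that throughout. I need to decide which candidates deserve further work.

Sprout counts arise from a drug acting alongside the ring's own signals and whatever I supply. Healthy controls show only that those signals suffice. In fibrin, at least one human stem cell line vascularizes similarly with or without added VEGF and FGF2, yet DAPT prevents vessels with them and merely thins and shortens vessels without. That gives me reason to check rings.

I will split each aorta's rings between supplemented and unsupplemented medium, confirm that both vehicle groups sprout, and rank all eight candidates separately in each against its own vehicle.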